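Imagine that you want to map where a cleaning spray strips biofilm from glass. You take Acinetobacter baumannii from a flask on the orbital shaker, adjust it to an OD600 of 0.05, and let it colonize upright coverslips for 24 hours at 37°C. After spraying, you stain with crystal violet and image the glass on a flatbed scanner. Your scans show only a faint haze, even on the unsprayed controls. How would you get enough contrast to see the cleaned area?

You may be tempted to adjust the scanner, but look first at yesterday's flask. Two suspensions can be equally cloudy and still differ in how much biofilm they make. Cells from an unshaken starter lay down far more, however you record the stain. So let your starter stand for about a day at 37°C, then mix it, dilute to 0.05, and inoculate at once. Quorum signals that build up in still broth may prepare the cells to attach, though that remains unproven. Scan controls from both kinds of starter to see how much your strain gains.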